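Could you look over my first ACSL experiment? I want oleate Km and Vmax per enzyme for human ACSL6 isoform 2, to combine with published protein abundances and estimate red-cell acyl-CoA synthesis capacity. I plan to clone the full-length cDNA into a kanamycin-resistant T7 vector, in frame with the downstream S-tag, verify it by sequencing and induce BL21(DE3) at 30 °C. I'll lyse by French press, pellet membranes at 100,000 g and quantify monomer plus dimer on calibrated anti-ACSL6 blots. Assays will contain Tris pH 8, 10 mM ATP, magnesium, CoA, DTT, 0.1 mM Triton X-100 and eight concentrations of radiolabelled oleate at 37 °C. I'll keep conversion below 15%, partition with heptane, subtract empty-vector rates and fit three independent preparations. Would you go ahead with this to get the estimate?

Your estimate requires each ACSL6 molecule counted on the blot to behave like the native enzyme, so I looked for anything that could separate abundance from activity.

E. coli has its own acyl-CoA synthetase, FadD, but empty-vector subtraction should handle that provided ACSL6 activity clearly exceeds it. Triton at 0.1 mM is below its critical micelle concentration, making extensive solubilisation or trapping of oleate in micelles unlikely. Membranes will still bind oleate, so Km will be an apparent value, which matters little for maximum capacity. ATP binds magnesium, but ordinary magnesium excess covers that. DTT keeps CoA reduced, heptane removes unreacted oleate, and low conversion limits depletion and product inhibition. Counting monomer plus dimer is sensible, since both contain your protein.

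The S-tag is harder to dismiss. Cloning in frame with it extends the C terminus by a linker and a fifteen-residue peptide. In this enzyme family, the small C-terminal domain supplies a lysine needed for adenylation, then rotates substantially to allow thioester formation. An extension there could disturb its folding or movement while leaving expression and membrane association intact. Some relatives tolerate such tags, but nothing in your plan establishes that this isoform does.

A completely inactive fusion would be obvious. Partial impairment is more dangerous, because it could give clean saturation curves and consistent preparations while the antibody counts every impaired molecule. You would then carry a low turnover number straight into the red-cell estimate. Neither sequencing nor the empty vector would expose this. The tag also buys you nothing here, because you use crude membranes and detect ACSL6 directly.

I would make one change before going ahead: retain the native stop codon so that ACSL6 is expressed without the S-tag. I cannot be sure the fusion would be impaired, but I am confident that this risk is worth removing at the cost of one primer. Keep the rest as planned, treating the result as an approximate capacity under saturating conditions.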